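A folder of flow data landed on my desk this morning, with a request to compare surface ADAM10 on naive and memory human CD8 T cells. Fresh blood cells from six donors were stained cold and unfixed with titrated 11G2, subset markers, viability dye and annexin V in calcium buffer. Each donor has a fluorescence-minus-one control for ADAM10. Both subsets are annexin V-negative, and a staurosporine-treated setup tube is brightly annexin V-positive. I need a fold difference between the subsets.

Seeing 11G2 makes me check what is being compared. This clone can almost stop staining apoptotic T cells, probably because exposed phosphatidylserine draws its epitope against the membrane. That matters when the populations differ in exposure of that lipid. Here both subsets are annexin V-negative, and the setup tube shows that the annexin stain worked. The treated cells play no part in the comparison, so I can analyze this in the ordinary way.

1. I will check compensation and stable acquisition, then gate single lymphocytes that exclude viability dye, dropping any stray annexin V-positive events.
2. I will identify CD8 T cells and divide them into naive and memory subsets, using the same marker definitions for everyone.
3. I will inspect the ADAM10 histograms to make sure that they are on scale and that a median describes them sensibly.
4. I will take each subset's median 11G2 fluorescence and subtract the median of the same subset in the fluorescence-minus-one tube, since autofluorescence may differ between them.
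5. For each donor, I will calculate (memory signal − memory background) / (naive signal − naive background). The two subsets shared a tube, so their staining conditions already match.
6. I will average the six log ratios, calculate a 95% confidence interval using the t distribution with five degrees of freedom, and transform back to a fold difference. The donor is my unit of replication, however many events were collected.
7. I will plot every donor's pair of values beside that estimate.

I will report the answer as relative surface ADAM10 per cell, with a ratio above one meaning more on memory cells. The methods will name the clone and mention the annexin result. Nothing here calls for another antibody or a biochemical measurement, so I can finish with the files I have.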